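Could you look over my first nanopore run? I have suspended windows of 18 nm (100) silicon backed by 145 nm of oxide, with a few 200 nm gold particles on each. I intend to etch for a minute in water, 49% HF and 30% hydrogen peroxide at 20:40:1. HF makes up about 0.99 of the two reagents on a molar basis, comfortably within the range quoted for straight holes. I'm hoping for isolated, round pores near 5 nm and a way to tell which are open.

Change that mixture to 160:320:1 before you use any windows. This holds HF near 19 M while bringing peroxide down from roughly 160 mM to 20 mM.

The range you quote comes from bulk silicon, where a particle can keep descending. In your stack it meets oxide almost immediately, which is probably why abundant oxidant drives it sideways. At your planned concentration, expect slits narrower than 10 nm that can run for micrometers. The width limits itself, but getting a round opening takes much less peroxide.

Keep your particles. Their diameter is about eleven times the silicon thickness, well past the ratio of 1.1 above which gold detaches in the revised bath. They should leave 4–5 nm pores with a spread of about 1 nm. Ratios of 0.8–1.1 risk trapped gold, and smaller particles sink through, making holes about 10% wider than themselves.

First, record a dark-field particle count for each window and cover the exposed oxide on the back. Make the solution fresh, then treat one test chip with 10–20 µL for about 60 seconds. A little of this HF on skin can kill, so work in an approved hood with full protective equipment, calcium gluconate and an emergency plan.

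Next, take SEM images several micrometers wide, and only then zoom in. Should slits turn up, halve the peroxide again without altering HF. The starting value has only qualitative support at a single HF level, and your doping could shift it.

Finally, use differential interference contrast to examine the cavities etched into the oxide. Round pores sit over circular undercuts, generally 200–300 nm wide, even when a stray track marks the surface. Count the undercuts as your pores. With your 145 nm oxide, a width above 180 nm indicates an open channel. Confirm the pore diameters themselves by TEM.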